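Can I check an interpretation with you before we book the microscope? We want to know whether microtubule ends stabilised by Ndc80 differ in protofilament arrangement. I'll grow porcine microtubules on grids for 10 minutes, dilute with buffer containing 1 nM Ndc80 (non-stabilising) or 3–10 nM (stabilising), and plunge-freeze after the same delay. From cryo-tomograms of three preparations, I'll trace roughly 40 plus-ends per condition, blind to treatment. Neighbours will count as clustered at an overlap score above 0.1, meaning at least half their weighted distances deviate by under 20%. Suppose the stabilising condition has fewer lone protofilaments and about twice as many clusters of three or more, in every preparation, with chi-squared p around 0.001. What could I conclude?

The overlap score responds to how closely neighbouring protofilaments follow one another in space. If stabilisation left their arrangement unchanged, both conditions would show some chance clustering, but at similar frequencies. The question is what else could produce a repeatable twofold difference.

The threshold is one candidate, since 0.1 is a chosen value and moving it will change the counts. However, it is fixed beforehand and applied equally to blinded traces. For it to create a misleading contrast, many scores would have to sit just either side of the cutoff, with a slight shift between conditions in every preparation. That is possible but unlikely to explain a doubling. Rescoring the same traces at nearby thresholds would check it without further microscope time. Fewer lone protofilaments is consistent with the result, though it is not independent evidence.

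Tracing is another candidate. Tomographic resolution is direction-dependent, and extra Ndc80 density could blur the gap between neighbours. Yet both samples share the imaging geometry, both contain Ndc80, and the score uses extended tubulin paths, which thin Ndc80 rods are unlikely to mimic. Shorter or straighter protofilaments could also overlap more readily, so comparing their lengths and curvatures would help explain the difference. The matched delay removes time since dilution as an explanation.

The supposed result would support the conclusion that plus-ends under stabilising Ndc80 conditions have more laterally clustered protofilaments, with about twice as many groups of three or more. Agreement across preparations is more persuasive than the exact chi-squared value, since protofilaments within an end are related. The data would not establish whether Ndc80 directly bridges protofilaments, or whether clustering causes or follows stabilisation. The design answers the structural question posed, and booking the microscope is justified.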